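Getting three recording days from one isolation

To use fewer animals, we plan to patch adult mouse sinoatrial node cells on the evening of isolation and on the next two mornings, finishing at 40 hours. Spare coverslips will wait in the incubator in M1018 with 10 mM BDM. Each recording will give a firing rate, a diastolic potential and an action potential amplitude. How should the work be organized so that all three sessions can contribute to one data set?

1. Put 20 µM (S)-nitro-blebbistatin in the holding medium in place of BDM. It preserves length and spindle shape. Cells in BDM shorten and round up by 40 hours, so the last session would draw on the few that still look fresh.

2. Verify the choice here, because not all labs get the same result. Share three isolations among the two drugs and a drug-free control.

3. Score random, wide fields at 0 and 40 hours, since finding one patchable cell says little about a coverslip. Record midline lengths and 100 × elongated cells / all cells. Log cells per field to reveal detachment.

4. Return to BDM only if it preserves cells well and at least equally, and then confirm function. If you cannot compare, stay with the nitro form.

5. Change to serum-free medium four hours after plating, with the same drug, so that exposure continues.

6. Wash the drug out before patching. After 40 hours in the nitro form, all three electrical measures resemble those of fresh cells. Spread experimental groups evenly across sessions, and record each cell's time in culture.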